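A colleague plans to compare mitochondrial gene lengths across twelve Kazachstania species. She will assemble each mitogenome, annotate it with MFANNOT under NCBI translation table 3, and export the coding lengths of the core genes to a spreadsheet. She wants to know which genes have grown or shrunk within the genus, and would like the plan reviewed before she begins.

Every length in this plan depends on a start chosen by MFANNOT under table 3. In budding yeasts, that combination can put starts at AUA and misplace 5′ ends, probably because the table reads AUA as methionine. A misplaced start would enter her spreadsheet looking like an evolutionary change.

Before annotating all twelve, she should run a few genomes and the curated Saccharomyces cerevisiae reference under both tables 3 and 4. She should then align the unedited core genes with curated homologs and look for AUA starts that table 4 replaces with the conserved AUG. Shifts of any size count, upstream or downstream. Truncations and long extensions from intron miscalls or readthrough can survive the change of table and need correcting by hand.

Any proteins should be translated separately with each species' own code, which Codetta can help infer, since the two tables differ at CUN as well as AUA.

My recommendation is to add this comparison and, wherever table 4 restores the conserved starts, measure lengths from its coordinates.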